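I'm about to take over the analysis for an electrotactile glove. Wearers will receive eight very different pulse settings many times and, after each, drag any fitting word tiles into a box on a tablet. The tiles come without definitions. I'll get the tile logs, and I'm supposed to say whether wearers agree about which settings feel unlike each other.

Wearers will pick different tiles for the same pulses, so correlating tile against tile could hide much of their agreement. Removing each tile's average use wouldn't move a change from one wearer's "scratchy" into another's "sharp."

I need the size of each change within each wearer. With x(a,k) as the fraction of felt trials at setting a using tile k, that's d(a,b) = √Σₖ(x(a,k) − x(b,k))². Eight settings give 28 distances, excluding self-comparisons. I'll calculate Pearson's r between every two wearers' lists and report it as broad agreement on which settings differ.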